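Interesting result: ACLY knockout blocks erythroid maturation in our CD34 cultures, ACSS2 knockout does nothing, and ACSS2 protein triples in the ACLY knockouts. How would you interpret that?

My reading is that ACLY supplies most of the cytosolic and nuclear acetyl-CoA these cells need, and the ACSS2 rise is an attempt at compensation that falls short. ACSS2 is an SREBP target and often rises after ACLY loss. Its knockout would be silent while ACLY is working, provided the protein is really gone.

There are three likely reasons why the compensation fails, in this order:

1. ACSS2 is short of substrate. Serum-free media often contain little acetate, so extra enzyme achieves little. Check yours, then add sodium acetate at 0.1, 0.5, 1 and 5 mM from the time of editing, with matched sodium chloride and treated control cells. Rescue that disappears in an ACLY/ACSS2 double knockout would settle it.

2. Acetate supplies too little acetyl-CoA, or supplies it in the wrong place. The two enzymes may feed separate pools, which total acetyl-CoA can't distinguish, so acetate might sustain growth without supporting erythroid gene activation. If labeled acetate reaches lipids but H3K27ac stays low at erythroid enhancers, try nuclear-targeted ACSS2. Test it in control cells too, since extra ACSS2 with acetate could itself impair differentiation. If histones recover but lipids don't, try cholesterol and albumin-bound fatty acids.

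3. The cells need something else that ACLY does. It also consumes citrate and makes oxaloacetate, and ACSS2 does neither. If both acetylation and lipid synthesis recover without maturation, measure citrate, malate, aspartate and the NAD+/NADH ratio.

I'd start with the acetate titration in control, single and double knockouts from two or three donors. Follow absolute cell counts, viability, CD235a, CD49d, Band 3 and enucleation, and blot for H3K27ac before the cultures diverge. That separates a true arrest from death or slow growth. If the double knockout is worse than ACLY loss alone, ACSS2 is already providing partial cover. If nothing rescues, an acetyl-CoA mechanism is still possible. Confirm the phenotype with guide-resistant ACLY, alongside a catalytically dead version.

Compare ACSS2 in stage-matched sorted cells too, since a younger population could explain the threefold difference by itself. Also recheck editing at the endpoint, because unedited cells can take over and mimic a rescue.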